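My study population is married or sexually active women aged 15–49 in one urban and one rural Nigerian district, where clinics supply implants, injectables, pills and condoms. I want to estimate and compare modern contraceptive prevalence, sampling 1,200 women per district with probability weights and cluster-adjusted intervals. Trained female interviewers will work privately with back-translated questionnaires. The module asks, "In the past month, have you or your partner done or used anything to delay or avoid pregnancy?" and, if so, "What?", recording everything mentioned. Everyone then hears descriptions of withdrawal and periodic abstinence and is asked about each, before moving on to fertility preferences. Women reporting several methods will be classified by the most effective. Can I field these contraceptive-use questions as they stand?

The estimate depends on reaching the right women, on their being willing to answer, and on users of each modern method recognising that the question applies to them.

The design addresses the first two through probability sampling, private interviews and trained female interviewers. With a design effect of two, 1,200 women would give a margin of about four percentage points at worst in each district. Prompting for withdrawal and periodic abstinence should recover traditional use, and cannot displace a reported modern method because the most effective takes precedence.

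The third requirement is only assumed. Every modern method must pass through a single question about having "done or used anything" in the past month, and then be volunteered. That suits pills and condoms reasonably well. However, a woman whose implant was inserted last year, or whose injection was given ten weeks ago, may sincerely answer no because she has done nothing this month. The same applies to an IUD or sterilisation. Back-translation can preserve the wording perfectly without removing this reading.

Nothing later in the module catches her. She hears only about two traditional methods and is then recorded as a non-user, or as a traditional user if she reports either. Recording everything mentioned cannot recover a method that was never mentioned.

The size of this loss is unmeasured, but implants and injectables are two of the four methods these clinics supply, so it cannot be assumed small, although findings are mixed on how much extra modern use direct prompts reveal. It would lower modern prevalence, and would do so unequally if the districts differ in method mix or in how the question is understood. It could therefore create or conceal an urban–rural difference, whatever the sample size.

I would not field the questions as they stand. Extend the existing describe-and-ask format to each modern method for every woman, regardless of her first answer. Word these items around current protection, asking whether an implant or IUD is in place, when her last injection was given, and whether she or her partner has been sterilised, alongside current use of pills, condoms and other modern methods. Then classify by the most effective method as planned.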